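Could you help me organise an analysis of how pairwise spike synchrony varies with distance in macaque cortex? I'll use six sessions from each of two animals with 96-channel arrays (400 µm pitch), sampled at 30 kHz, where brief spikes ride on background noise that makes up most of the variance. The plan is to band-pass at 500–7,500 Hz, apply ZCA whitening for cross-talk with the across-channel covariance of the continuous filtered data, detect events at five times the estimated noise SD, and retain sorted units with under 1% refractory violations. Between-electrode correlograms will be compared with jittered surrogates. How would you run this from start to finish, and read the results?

Since whitening mixes channels, it is reasonable to ask whether it could erase real synchrony. Here the covariance is dominated by background noise, so genuine coincidences barely influence the transform. ZCA also keeps each output close to its original channel and mixes only simultaneous samples, preserving spike timing. At 400 µm, neurons are rarely recorded strongly on two electrodes, so local spikes survive while shared noise and cross-talk shrink.

I would remove broken channels and artifact periods, filter, whiten each session, and estimate noise SD on the whitened traces. Then detect, sort and apply your refractory criterion. Compute between-electrode correlograms in 1 ms bins and subtract the mean of surrogates jittered within, say, 25 ms windows. Sum the excess within a preset lag range, such as ±5 ms, and normalise by the geometric mean spike count. Plot this against distance, bootstrapping over sessions and showing each animal separately.

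Run the pipeline as planned. Read excess coincidences as neural synchrony faster than the jitter window, and any decline with distance as its spatial falloff.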